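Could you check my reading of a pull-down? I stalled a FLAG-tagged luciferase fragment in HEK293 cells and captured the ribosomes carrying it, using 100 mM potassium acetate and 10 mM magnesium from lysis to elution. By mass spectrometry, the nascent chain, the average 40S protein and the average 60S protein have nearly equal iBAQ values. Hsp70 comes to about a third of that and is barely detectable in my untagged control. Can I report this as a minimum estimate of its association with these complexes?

The usual approach divides Hsp70's iBAQ by the large-subunit mean and treats the result as a minimum, since chaperones dissociate during handling. Its flaw appears when harsh washing strips off the 40S, uncovering ribosomal protein segments that Hsp70 may then bind.

Your buffers were mild and your subunits are equimolar, so that interface stayed covered. Go ahead as planned. Calculate the ratio for each replicate, and report roughly 0.3 Hsp70 per ribosome with its spread and the untagged control. State that association before purification may have been higher.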